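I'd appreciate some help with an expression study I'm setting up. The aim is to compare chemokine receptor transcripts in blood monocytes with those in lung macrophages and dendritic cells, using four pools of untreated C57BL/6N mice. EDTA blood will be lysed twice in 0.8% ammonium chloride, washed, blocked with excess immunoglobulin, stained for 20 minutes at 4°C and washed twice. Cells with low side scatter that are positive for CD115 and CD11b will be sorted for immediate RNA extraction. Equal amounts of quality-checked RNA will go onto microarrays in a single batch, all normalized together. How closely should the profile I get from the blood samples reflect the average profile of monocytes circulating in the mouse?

It should reflect the circulating average closely. CD115 and CD11b capture both Ly6C-high and Ly6C-low monocytes, so each subset will contribute according to its abundance and RNA content. Expect clear Ccr2, mainly from the former, and Cx3cr1, which is highest in the latter.

For other leukocytes to distort that profile, appreciable numbers would have to pass all three criteria. Neutrophils carry CD11b, but have higher side scatter and little surface CD115. Some natural killer cells have both CD11b and low scatter, but they lack CD115, as do T and B cells. At ordinary sorting purity, the remaining strays, roughly a few percent at most, could add faint signals near background but would not reshape the receptor profile.

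Ammonium chloride lysis largely spares monocytes, while brief cold staining and immediate extraction leave little opportunity for transcription to change. Pooling smooths differences between mice, and one array batch keeps samples comparable. You can use the mean of the four pools as your blood monocyte reference for the lung comparisons.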